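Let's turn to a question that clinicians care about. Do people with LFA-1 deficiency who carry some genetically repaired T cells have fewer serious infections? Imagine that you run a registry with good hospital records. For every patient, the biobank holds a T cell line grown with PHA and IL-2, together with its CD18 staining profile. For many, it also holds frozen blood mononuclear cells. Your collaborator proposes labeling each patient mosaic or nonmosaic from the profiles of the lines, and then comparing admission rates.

That comparison is only as good as the labels, and these labels could put every mosaic patient in the wrong group.

Here is why. When reversion is confined to a few memory T cells, those cells can fail to proliferate with PHA or CD3/CD28. The deficient cells grow perfectly well. Call the starting revertant fraction f, their net expansion R, and everyone else's D. What reaches the freezer is fR / (fR + (1 − f)D). Try 2.5%, with R equal to one and D equal to eighty. You get about 0.03%, which is easily dismissed as background. You might conclude that mosaicism hardly exists, and no statistical model of admissions would rescue you.

So assign the labels from cells that were never cultured. Thaw the mononuclear cells and stain LFA-1 within naive and memory subsets, covering CD4, CD8 and γδ cells. Where you find positives, sort them and the negatives and sequence directly, accepting either restored normal sequence or a compensatory repair of the frame. A patient with only a negative line is labeled unknown until you obtain blood. Only then do you compare infections.

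Suppose you next want a mechanism. Save uncultured revertants for assays needing few cells, since even a pure sort may refuse to expand. For larger experiments, restain the banked line with enough events to detect rare positives, use it as your deficient material, and correct its mutation to make a matched positive line.

I should tell you that this growth failure rests on few patients. You can check it with a division dye and cell counts, estimating R and D in separate gates against matching memory subsets and a healthy donor. And don't carry it over automatically to revertants that include naive cells, or to genes needed for growth in culture. There, revertants may hold their ground or take over.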